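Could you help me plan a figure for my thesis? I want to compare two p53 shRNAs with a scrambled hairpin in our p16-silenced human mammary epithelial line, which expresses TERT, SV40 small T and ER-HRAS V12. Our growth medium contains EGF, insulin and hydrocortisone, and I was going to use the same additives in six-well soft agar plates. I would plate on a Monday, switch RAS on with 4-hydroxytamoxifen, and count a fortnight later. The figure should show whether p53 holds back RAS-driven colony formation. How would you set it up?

I would make one important change: keep EGF, insulin and hydrocortisone out of the wells until Thursday. Given those three continuously, your scrambled cells can be expected to make plenty of colonies despite their p53, and the hairpins will add little. You could end up dismissing p53 because of the feeding schedule. A three-day delay should lower the scrambled count and leave the knockdowns well above it.

Beforehand, confirm both knockdowns by Western blot.

On Monday, wash all three lines free of growth medium. Give each well a base of 2 ml of 1% agar, followed by 20,000 cells in 2 ml of 0.4% low-gelling agarose in DMEM with 10% fetal calf serum. The serum stays in, but the three additives stay out of both layers. Add 1 ml of DMEM with 500 nM 4-hydroxytamoxifen and no additives on top, so that RAS is induced during the withdrawal.

On Thursday, exchange the overlay for DMEM with 500 nM 4-hydroxytamoxifen, 5 ng/ml EGF, 5 µg/ml insulin and 500 ng/ml hydrocortisone. Change the medium again after one week, and count two weeks from plating.

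This is a workable schedule for exactly your cells, though it isn't proven superior in a direct comparison, and three days isn't an established optimum. Dropping the serum or withholding just one additive would need its own check.

Should you find yourself about to write that p53 makes no difference, first plate one batch of each line under both the delayed and continuous schedules, in triplicate on the same day. Comparing different weeks would let cell batch and knockdown strength creep in. If the lines stay together under both, check p53 function, knockdown, RAS induction and viability.

Go ahead with the Thursday addition, and word the legend for a positive result as "p53 limits colony formation after transient supplement withdrawal."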